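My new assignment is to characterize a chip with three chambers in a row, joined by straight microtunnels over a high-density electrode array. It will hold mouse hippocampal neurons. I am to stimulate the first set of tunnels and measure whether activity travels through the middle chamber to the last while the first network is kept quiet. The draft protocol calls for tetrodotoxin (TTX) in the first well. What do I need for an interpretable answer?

Each response begins when a pulse fires axons in the tunnels, whose synapses then recruit the next network. I therefore need those axons excitable even while their home chamber is quiet.

In older, dense embryonic mouse hippocampal cultures on asymmetric two-chamber chips, upstream TTX takes away most responses despite counterflow, probably by entering the channels. The downstream spontaneous rate gives no hint of it. Here, that would look like a failed relay. CPP and CNQX block glutamate receptors and spare axonal firing, so they are my first choice, but my different geometry calls for a check.

I will take one culture through baseline, sham exchange, 50 µM CPP plus CNQX in the first well, and then 1 µM TTX on top. I will keep the other wells 2 mm higher, skip 20 minutes after handling, and count both network responses and spikes 10–300 ms after each pulse in every chamber.

A downstream drop under the antagonists would suggest leakage or dependence on upstream bursts. If they quiet the first network and the relay fails only with TTX, I will write the antagonists into the protocol.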